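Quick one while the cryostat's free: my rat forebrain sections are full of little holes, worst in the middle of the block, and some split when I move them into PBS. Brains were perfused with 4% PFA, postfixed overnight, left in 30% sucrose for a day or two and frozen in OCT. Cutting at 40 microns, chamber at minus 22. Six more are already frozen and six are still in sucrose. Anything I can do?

That sounds like ice crystal damage from slow freezing, probably made worse by incomplete sucrose penetration. The middle of the block is the last part to infiltrate and the last to freeze, so it suffers most.

Leave the six unfrozen brains in fresh 30% sucrose at 4°C until they sink, then give them another day. A whole rat brain often needs three to five days, and trimming to the forebrain speeds things up. Blot them dry, use minimal OCT, and freeze in isopentane cooled on dry ice to about minus 40 to minus 50. Take them out once solid, usually within a minute, and store them sealed at minus 80. Finely powdered dry ice also works, but direct liquid nitrogen tends to crack them. Freeze and cut one before committing the other five.

Holes in the frozen six are permanent, but you can reduce the splitting. While you have the cryostat, warm it to about minus 18, let the block equilibrate for 30 minutes, and cut slowly with a fresh blade. Try 50 microns if your analysis allows. If sections still break in PBS, mount them directly on charged or gelatin-coated slides, dry them well, and stain on the slide with a longer antibody incubation. Test each block, since some may be fine. I wouldn't thaw and refreeze them.

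For a quick check, put one section straight onto a slide and look under the microscope. A spongy pattern points to ice, whereas cracks parallel to the blade suggest a cold block or something loose. If the center is pink or soft, or a properly sunk, rapidly frozen brain still falls apart, suspect weak fixation. In that case, give the remaining brains another night in PFA and sink them again, provided your antigen tolerates it.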